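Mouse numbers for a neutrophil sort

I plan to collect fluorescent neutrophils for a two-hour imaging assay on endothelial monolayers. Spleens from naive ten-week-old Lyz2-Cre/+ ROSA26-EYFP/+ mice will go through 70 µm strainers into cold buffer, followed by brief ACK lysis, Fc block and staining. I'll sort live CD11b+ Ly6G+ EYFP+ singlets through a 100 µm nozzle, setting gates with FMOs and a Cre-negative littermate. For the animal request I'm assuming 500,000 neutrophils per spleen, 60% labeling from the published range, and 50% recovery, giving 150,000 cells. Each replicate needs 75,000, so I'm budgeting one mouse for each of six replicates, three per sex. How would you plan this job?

Your arithmetic gives 150,000 cells per mouse, twice what a replicate needs, so the question is whether anything is likely to consume that margin. A naive adult spleen holds roughly 50 to 100 million leukocytes, of which roughly one to two percent are neutrophils. That puts 500,000 at the cautious end, and neutrophils come through a strainer readily without digestion.

Incomplete labeling is already allowed for. Lyz2-Cre is active during neutrophil development, and once the stop cassette is excised, the reporter stays on regardless of later lysozyme expression. Even 40% labeling would leave you 100,000 cells. Monocytes and macrophages will also be fluorescent, but the Ly6G gate should exclude them, and the Cre-negative littermate accounts for autofluorescence.

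The cells themselves face dissociation, ammonium chloride, antibody binding, a wait and a trip through the sorter before warming up on endothelium. That could prime them, raising surface CD11b and shedding some L-selectin. However, cold buffer, brief lysis and a 100 µm nozzle already limit the stress, and a same-day sort followed by two hours of imaging fits within their useful life. Bound anti-CD11b or anti-Ly6G could influence adhesion, depending on clone and dose. That would matter most for a claim about untouched cells or Mac-1 function specifically, neither of which you describe, and it does not alter the yield. As for handling losses, overall recovery would have to fall from 50% to below 25% before a spleen came up short.

Pooling spleens would cost extra animals or independent replicates, and switching to marrow would give you a less uniformly mature population to solve a shortage you probably do not have.

I would go ahead as planned with six mice, three per sex and one per replicate, alongside the gating littermate you have specified. I am fairly confident that the risk of running short is low.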